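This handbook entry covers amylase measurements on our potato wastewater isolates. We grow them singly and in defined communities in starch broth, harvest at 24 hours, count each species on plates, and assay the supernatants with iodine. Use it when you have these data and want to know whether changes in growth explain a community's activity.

1. Convert readings to rates, because fractions of starch degraded do not add. Confirm additivity in blended supernatants, allowing for dilution.

2. Grow every species alone across densities covering its monoculture and community counts, fixing starch and harvest time. This matters most: activity can plateau, so multiplying per-cell output by community counts can create false interactions.

3. Boost dependent strains with graded doses of partners' spent medium. Ultrafilter it (30 kDa for amylases above 50 kDa) and verify inactivity to exclude donor enzyme. Different donors should give one curve if density determines output.

4. Fit V(n) = un/(K + n), where n is density, u the plateau and K the half-saturation density. Compare a proportional fit, since saturation is not guaranteed.

5. Sum the curves at community counts (P) and monoculture counts (S). Check S against the measured monoculture sum, which suffices if everyone stays on their plateau.

6. Report the population effect, P − S, and the apparent secretion change, observed activity minus P, because they can cancel. Propagate fitting and counting errors, which can mimic regulation.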